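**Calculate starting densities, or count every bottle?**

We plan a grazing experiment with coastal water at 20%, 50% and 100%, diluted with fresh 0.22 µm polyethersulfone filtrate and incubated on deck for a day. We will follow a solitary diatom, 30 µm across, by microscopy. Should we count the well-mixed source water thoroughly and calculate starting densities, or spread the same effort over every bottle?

**Best answer**

Calculating assumes that a separation has removed all your target from the diluent. That fails whenever part of the target can slip through, because the mixtures then start above their nominal density.

It does fail for coastal prokaryotes. Around a tenth pass, 9-15% with polyethersulfone, and these are smaller cells with a different taxonomic balance. Ignoring them inflates both growth and grazing estimates.

That error requires the counted organism to fit through the pores, however, and your diatom is over a hundred times wider. Take the first option. Count several subsamples of the source water, multiply the mean by 0.2, 0.5 and 1, and use those starting densities with each bottle's final count to calculate growth.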